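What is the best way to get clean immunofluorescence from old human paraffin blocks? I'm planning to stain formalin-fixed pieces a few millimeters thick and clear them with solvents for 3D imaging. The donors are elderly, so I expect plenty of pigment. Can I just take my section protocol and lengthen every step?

Not if it ends with copper sulfate. In thick archival human tissue prepared for solvent clearing, copper after immunolabeling suppresses your signal. Used beforehand, it largely removes autofluorescence and spares the staining. After bleaching, soak for three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash thoroughly in PBS, finishing overnight, then label. Results vary from lab to lab, so try spares with copper before, after and left out, imaged identically. Expect "before" to look best, and if it does, use it for your real blocks.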